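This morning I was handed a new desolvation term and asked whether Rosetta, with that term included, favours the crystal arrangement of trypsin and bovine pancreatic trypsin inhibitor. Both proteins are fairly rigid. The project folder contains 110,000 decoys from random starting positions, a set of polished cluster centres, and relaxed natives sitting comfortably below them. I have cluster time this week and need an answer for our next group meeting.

I must generate fresh competitors by low-resolution replica exchange before refining anything. Hot replicas escape contacts and cold ones settle into basins, reaching funnels that even 110,000 short searches could miss. Those omissions would flatter a bad term. Further polishing or splitting the old run cannot tell me about places it never went.

I'll drop the hottest level and interchain scores above +10, then refine the remainder and the natives alike. Only if independent runs agree and the native basin remains clearly deepest will I tentatively pass it.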